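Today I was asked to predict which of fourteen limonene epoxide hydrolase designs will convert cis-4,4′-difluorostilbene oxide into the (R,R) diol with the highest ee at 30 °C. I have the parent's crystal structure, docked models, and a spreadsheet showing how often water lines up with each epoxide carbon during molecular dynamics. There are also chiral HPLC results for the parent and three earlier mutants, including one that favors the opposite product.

Sorting the spreadsheet is tempting, but both reacting carbons carry aryl rings. For such substrates, near-attack counts may pick the major enantiomer no better than a coin toss. Simulated water stops around 2.8 Å from carbon, while the transition state lies near 2.4 Å. The deciding clashes and ring alignment apparently develop in that last stretch, even with a symmetric substrate. Longer runs won't reveal them, so I need both transition states.

1. I'll keep all fourteen designs, whatever their counts.
2. From each structure, I'll cut 300–350 atoms, including substrate, water, catalytic residues and pocket lining. I'll set protonation from the mechanism, cap severed bonds with hydrogens and freeze selected boundary atoms.
3. I'll optimize the reactant complex and both transition states with B3LYP-D3(BJ)/6-31G(d,p), trying alternative substrate orientations.
4. At the same level, I'll calculate frequencies, zero-point energies and SMD solvation with dielectric constant 4. Both corrections get added to 6-311+G(2d,2p) single-point energies.
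5. I'll take ΔΔE as the (S,S)-forming transition state's energy minus the (R,R)-forming one's. Then ee ≈ tanh(ΔΔE/2RT), with RT = 2.52 kJ/mol.
6. I'll favor large positive gaps, checking each barrier above the reactant complex so that I don't recommend a selective but sluggish enzyme.

The four measured enzymes go first, because the evidence for this method is thin and retrospective. It must reproduce their preferences, including the reversal. I expect errors of several kJ/mol, occasionally more, and will use my own errors to define ties.

I'll also inspect each transition state for side-chain clashes, contacts under about 2.7 Å between the attacking oxygen and ring hydrogens, and attack angles strained away from about 145°. The dihedral between the epoxide C–C bond and the attacked carbon's ring should ideally be near zero. None of these explains every variant, so energies will set the ranking. My report will put more confidence in each predicted direction than in its exact ee.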